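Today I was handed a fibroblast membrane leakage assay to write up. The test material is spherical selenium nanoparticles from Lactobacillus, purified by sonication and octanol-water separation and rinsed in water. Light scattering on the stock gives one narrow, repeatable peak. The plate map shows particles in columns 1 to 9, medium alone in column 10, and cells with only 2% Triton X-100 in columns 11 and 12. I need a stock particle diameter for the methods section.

Bacterial selenium particles carry a lipid-rich cap, and how much survives a detergent does not predict their size. Triton can aggregate them more than boiling SDS while removing less, and SDS sometimes enlarges them too. Reports vary among labs, so for detergent-treated particles I would check composition and clumping separately.

Here, though, Triton went only into the lysis control wells, which contain no particles. The stock never met it. I will report the measured hydrodynamic diameter and polydispersity as usual, stating that they describe the stock in water.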